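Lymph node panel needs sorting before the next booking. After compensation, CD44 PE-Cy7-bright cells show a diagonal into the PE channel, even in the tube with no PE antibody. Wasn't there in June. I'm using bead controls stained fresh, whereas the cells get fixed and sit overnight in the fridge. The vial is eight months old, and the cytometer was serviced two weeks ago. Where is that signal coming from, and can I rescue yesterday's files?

Your PE-Cy7 is most likely breaking down and emitting as PE, which fresh beads won't correct for. Compare fresh and overnight-fixed cells stained with CD44 alone:

- If only fixed cells leak, it's handling. Fix for 15 to 20 minutes, wash, store dark and treat controls identically.
- If both leak, suspect the vial or a bead mismatch. Try new antibody and cell controls.
- If that fails, check post-service QC and filters.

Yesterday's files may be rescuable. Recompensate using a CD44 single stain fixed and stored identically, at yesterday's settings. Alternatively, use your no-PE tube to adjust PE-Cy7 spillover until CD44-bright and negative cells have matching PE medians. Bright PE populations should be usable, but repeat anything dim. If it recurs, move CD44 to a non-tandem dye.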